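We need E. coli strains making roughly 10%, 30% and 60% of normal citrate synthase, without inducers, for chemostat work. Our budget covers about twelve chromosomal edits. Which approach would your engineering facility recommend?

I would replace the native gltA promoter with graded constitutive promoters, using scarless lambda Red editing with Cas9 counterselection.

1. Spend one edit deleting gltA as your zero control, supplementing it with glutamate in minimal medium.
2. Spend six on a wide range of Anderson promoters, keeping the leader and ribosome-binding site constant and adding an upstream terminator.
3. Measure citrate synthase against wild type by DTNB assay at 412 nm.
4. Use the remaining five to fill gaps, adjusting the ribosome-binding site if needed.

If native regulation matters, keep the promoters and vary the ribosome-binding site or start codon instead, although levels will be less predictable. Start codon strengths can change rank between genes, so test candidates, such as the nine single-base variants of ATG, on gltA itself.

Confirm activity at your working dilution rate. Keep runs short and reassay at the end, because chemostats select for restored expression.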